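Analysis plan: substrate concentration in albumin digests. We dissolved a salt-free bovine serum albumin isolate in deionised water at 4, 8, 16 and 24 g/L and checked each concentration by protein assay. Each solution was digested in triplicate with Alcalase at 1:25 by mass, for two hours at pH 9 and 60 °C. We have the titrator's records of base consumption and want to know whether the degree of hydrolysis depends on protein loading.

A loading series can mislead when the stock is a crude fluid such as citrated plasma. Salts and anticoagulant then rise along with protein, and the small solutes can suppress measured hydrolysis even in the most dilute run. Such a stock calls for dialysis and a comparison with untreated material. Our substrate is a salt-free isolate in deionised water, so it brings no such load, and we will analyse the series as prepared.

1. Calculate the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h). Here V is base volume in mL, N is its normality, m is protein in grams, α is 0.992, and h is the peptide bond content of albumin in meq/g.
2. Plot the two-hour DH against loading, showing every replicate.
3. Estimate the slope and its confidence interval, and inspect the residuals for curvature.

We will report any clear trend as an effect of protein loading at this enzyme ratio. No further treatment of the substrate is needed.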